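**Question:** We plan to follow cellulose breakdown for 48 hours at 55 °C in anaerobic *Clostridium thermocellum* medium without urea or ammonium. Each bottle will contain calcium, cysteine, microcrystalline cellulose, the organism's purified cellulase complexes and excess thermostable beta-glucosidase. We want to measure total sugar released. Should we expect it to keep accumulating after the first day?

**Best answer:** The usual worry is inhibition by cellobiose, but your beta-glucosidase will remove that.

A long activity assay in an incomplete medium raises another question, since a missing nutrient can make a capable system look exhausted. Intact *C. thermocellum* deprived of nitrogen stops fermenting after about a day, leaving half its cellobiose, possibly because glycolytic enzymes need ammonium. That is why long resting-cell fermentations keep urea and limit sulfur.

For that problem to arise, however, the readout must depend on the cells' metabolism. Your bottles contain purified enzymes, with no cells to starve, and cellulose hydrolysis requires neither glycolysis nor a nitrogen source.

Expect glucose to keep accumulating while digestible cellulose remains, more slowly as the accessible material is used up. Leave the medium as planned, and report sugar released against time in the ordinary way.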